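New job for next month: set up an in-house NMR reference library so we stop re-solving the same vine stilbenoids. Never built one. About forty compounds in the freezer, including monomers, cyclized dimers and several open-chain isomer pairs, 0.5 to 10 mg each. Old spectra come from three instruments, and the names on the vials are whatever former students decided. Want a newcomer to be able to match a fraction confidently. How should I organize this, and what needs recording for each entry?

I'd rerun everything on one instrument under one set of conditions, and index it by permanent compound ID. Treat vial names as aliases and old spectra as supporting evidence. A spreadsheet linked to backed-up, read-only data folders is plenty for forty compounds.

Start with an inventory and LC-MS of every vial to find duplicates and degraded samples. Use acetone-d6 at 298 K, referenced to 2.05 and 29.84 ppm, since much of the stilbenoid literature uses it. Methanol-d4 is better if your group already screens fractions in it.

Collect proton and edited HSQC spectra for everything, adding COSY, HMBC and ROESY wherever the identity needs proving. Use 3 mm tubes and a cryoprobe, if available, for the smallest samples, taking their carbon shifts from the 2D data.

For each entry:

- Record the ID, literature name, aliases, structure and InChIKey, stating relative and absolute configuration separately.
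- Give each batch its source, notebook reference, purity, remaining mass and freezer position.
- Keep raw data, an annotated PDF and assigned shifts and couplings, with solvent, temperature, concentration and field.
- Add accurate mass, MS/MS, UV and retention relative to resveratrol on one standard method. Include rotation or ECD where known, since ordinary NMR cannot distinguish enantiomers.
- Grade the identity as confirmed, probable or tentative, with the evidence.
- List three to five diagnostic signals and the closest lookalike.

Give each open-chain isomer its own entry, with an overlay against its partner. Call them A and B until the configuration is established. For 8-O-4′ pairs, distrust erythro/threo labels based on H-7′/H-8′ couplings or ROEs in DMSO-d6, where both isomers look alike, probably through rotational averaging. Compare partners under identical conditions and provisionally assign threo to the one with both C-7′ and C-8′ further downfield, by about 0.5 to 1 ppm in DMSO-d6. Check that it also has the larger coupling in acetone-d6, though this may hold only for 7′-alcohols and not their ethers. Keep the label tentative if the criteria disagree or you have only one isomer.

For newcomers, write a one-page routine: filter by mass, overlay the HSQC in the same solvent, then check the diagnostic signals. Start with tolerances of 0.03 ppm for carbon-bound protons and 0.3 ppm for carbon, and require co-injection for close pairs.

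Pilot five compounds and have a student match one blind before doing the rest. Store the references dry and frozen in amber vials, since light isomerizes trans-stilbenes.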